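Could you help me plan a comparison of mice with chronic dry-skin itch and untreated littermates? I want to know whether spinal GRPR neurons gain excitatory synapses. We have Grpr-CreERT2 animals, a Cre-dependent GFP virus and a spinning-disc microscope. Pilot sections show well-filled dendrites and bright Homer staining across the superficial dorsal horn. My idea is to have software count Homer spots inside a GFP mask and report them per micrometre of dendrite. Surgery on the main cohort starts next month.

Change the synaptic marker before surgery. Many excitatory synapses on GRPR neurons stain so faintly for Homer that your software would miss them. Bright surrounding puncta offer no reassurance, and neither would normal Homer1 mRNA, since both coexist with this weakness. A group difference could then reflect either detectability or synapse number.

1. In both groups, co-inject about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl, targeting segments that serve the treated skin.
2. Give tamoxifen four to five days later, and perfuse at roughly 18 days.
3. Keep only dendrites expressing both constructs, and check that most spines contain a red punctum.
4. Blind to treatment, count tagRFP puncta inside the GFP mask and divide by dendritic length. Check the software against manual counts, then compare values per mouse.

Extra PSD95 can itself alter synapse size and number, so compare spine density with GFP-only controls under both conditions. Confirm that puncta face glutamatergic boutons, and remember that the tag is not proven to reveal every synapse.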